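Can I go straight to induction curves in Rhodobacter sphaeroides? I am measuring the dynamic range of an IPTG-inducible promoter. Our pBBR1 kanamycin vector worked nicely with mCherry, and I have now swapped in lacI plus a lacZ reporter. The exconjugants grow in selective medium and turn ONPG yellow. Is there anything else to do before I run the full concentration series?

Find out whether the new plasmid is being kept. A minority of cells can supply the yellow color, and growth in antibiotic does not prove that the rest carry anything.

Another purple bacterium, Rhodopseudomonas palustris CGA009, illustrates the risk. Gentamicin is the preferred marker there because kanamycin, though equally good for a red reporter on pBBR1, can leave fewer plasmids than chromosomes with lacZ or with an RSF1010 replicon. That does not establish the best drug or dose for Rhodobacter, but it does mean mCherry cannot vouch for your new insert.

Run two tests. First, add each candidate antibiotic to wild type in your assay medium, follow how soon growth ends, then plate without it and look for colonies for ten days. Lean toward the drug that acts fastest and leaves nothing alive.

Second, and most important, isolate total DNA from your actual lacI-lacZ strain in mid-exponential growth. Using qPCR standards with 90–110% efficiency, calculate resistance gene copies over single-copy chromosomal gene copies. If that is under one, swap markers before adding more drug. If kanamycin passes both tests, keep it.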